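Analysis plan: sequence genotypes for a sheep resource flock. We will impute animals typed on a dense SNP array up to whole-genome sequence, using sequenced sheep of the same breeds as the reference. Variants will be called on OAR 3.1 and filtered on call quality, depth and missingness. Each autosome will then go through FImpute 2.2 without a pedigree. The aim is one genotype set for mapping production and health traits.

This pairing of program and assembly puts chromosome 10 at risk. Even with standard filtering, the segment at 70–74 Mb can make FImpute abort the whole chromosome. We will remove it beforehand, which lets the remainder run, and report it as unimputed.

A good genome-wide mean can conceal badly imputed stretches, so accuracy will be measured locally. Sequenced animals will be divided into five groups. Each in turn will be withheld from the reference, masked to array markers and imputed. For every non-array variant we will correlate true and imputed genotypes, then average within non-overlapping 1-Mb windows. Windows far below the rest will be flagged, with 0.7 as an approximate line.

We expect the major histocompatibility complex, at about 25–28 Mb on chromosome 20, to be among them. If its windows score as well as their neighbours in our animals, we will drop that expectation and analyse them normally. Poor windows that do not block a run will stay in the dataset, and associations within them will be reported as provisional.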